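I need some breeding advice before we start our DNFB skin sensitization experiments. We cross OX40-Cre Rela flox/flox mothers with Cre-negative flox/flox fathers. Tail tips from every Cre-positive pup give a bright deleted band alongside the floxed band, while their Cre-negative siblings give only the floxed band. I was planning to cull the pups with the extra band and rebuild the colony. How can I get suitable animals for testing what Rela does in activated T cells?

Keep those pups, and use them as marrow donors. OX40-Cre recombines widely in healthy epidermis and hair follicles, so tail keratinocytes probably explain your band. That pattern is inferred, so confirm that sorted B cells lack the deletion.

Rebuilding would not help, because intact mice must still be treated as combined T cell and keratinocyte knockouts. Instead, reconstitute irradiated, congenically marked, Cre-negative hosts with their marrow, using Cre-positive donors with wild-type Rela as controls. Give the grafts eight to twelve weeks, confirm chimerism, and only then apply DNFB.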